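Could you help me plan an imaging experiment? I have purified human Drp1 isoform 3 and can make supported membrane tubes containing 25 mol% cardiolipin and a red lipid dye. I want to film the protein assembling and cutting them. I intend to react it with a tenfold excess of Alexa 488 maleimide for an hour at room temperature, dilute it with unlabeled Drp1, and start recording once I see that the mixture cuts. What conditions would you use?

Change the label first. That reaction essentially abolishes lipid-stimulated GTPase activity, even at one dye per monomer. Your mixture could still cut because the unlabeled protein does the work.

Try monomeric EGFP fusions or BODIPY-FL iodoacetamide. GFP impairs Drp1 at either terminus, while BODIPY can preserve stimulation but may cause aggregation. Labs report mixed results, including on which terminus is better, so test each candidate undiluted, beside wild type.

1. Check solubility and aggregation.
2. Incubate 1 µM protein with 1 mM GTP at 37 °C in 20 mM HEPES pH 7.4, 150 mM KCl and 1 mM MgCl₂, with and without 100 µM lipid as 100 nm liposomes (25:75 cardiolipin:DOPC).
3. Follow phosphate with malachite green. Divide the rate with liposomes by the rate without, reject ratios near one, and compare absolute rates.
4. Incubate the probe with tubes for ten minutes, wash, and confirm binding.

If the C-terminal fusion passes, image 0.5 µM with 0.5 µM unlabeled Drp1 in that buffer with GTP at 25 °C. Lower its share if it cuts fewer tubes than unlabeled protein at matched radii.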